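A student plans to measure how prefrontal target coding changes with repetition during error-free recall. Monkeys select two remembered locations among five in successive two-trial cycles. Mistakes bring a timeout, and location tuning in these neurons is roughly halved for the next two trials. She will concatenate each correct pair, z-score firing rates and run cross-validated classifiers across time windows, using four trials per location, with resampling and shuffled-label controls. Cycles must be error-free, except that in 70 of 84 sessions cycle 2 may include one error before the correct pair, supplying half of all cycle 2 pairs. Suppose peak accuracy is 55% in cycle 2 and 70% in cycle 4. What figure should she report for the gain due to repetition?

The raw difference is 15 percentage points, but the cycles differ in error history as well as repetition. An error halves tuning for two trials, which covers the entire correct pair that follows. Half of the cycle 2 pairs are affected, whereas the error-free cycle 4 pairs are essentially spared. Average tuning in cycle 2 is therefore about 0.5 × 1 + 0.5 × 0.5, or 75% of normal, even if repetition does nothing.

The size of this effect can be compared with the observed gap. Taking five-way chance as 20%, cycle 4 lies 50 points above chance. If accuracy above chance scales roughly with tuning, cycle 2 should reach 20 + 0.75 × 50, or about 58%. That approximation is reasonable in this middle range, away from ceiling, and noisy templates built from only four trials per location could make the loss somewhat larger. Post-error weakening thus predicts roughly 12–13 of the 15 points, and the remainder is within the uncertainty of the estimate.

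Z-scoring cannot restore the lost signal relative to noise. Resampling draws from the same mixture, and shuffled labels only establish chance performance.

She should not report 15 points as a repetition gain. The likeliest gain is near zero, perhaps a few points, and these data do not yet give a defensible figure. She should repeat the analysis using only pairs with no error in the preceding two trials, matching sessions, neurons and trial counts across cycles. Cycle 2 accuracy will probably rise to nearly 70%, and whatever difference remains is the figure to report.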